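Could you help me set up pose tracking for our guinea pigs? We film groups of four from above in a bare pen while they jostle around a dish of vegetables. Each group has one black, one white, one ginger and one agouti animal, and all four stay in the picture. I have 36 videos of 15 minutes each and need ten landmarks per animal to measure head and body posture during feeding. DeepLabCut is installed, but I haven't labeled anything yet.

Use a single-animal project, and give each guinea pig its own named body parts.

The multi-animal project looks like the natural fit, but it has to detect points, assemble them into bodies and link those bodies over time. When animals press together at the dish, it drops points and swaps identities, and extra labeling barely helps. Single-animal mode predicts every named point in every frame, and your coat colors let it learn whose point is whose.

1. Create the project with `multianimal=False`.
2. List every combination of animal and landmark: `black_nose`, `white_nose`, `ginger_nose`, `agouti_nose`, and so on. You will have 4 × 10 = 40 parts. Draw skeleton links only within an animal.
3. Label all four animals by coat in about 200 frames, with plenty of jostling, and train.
4. Hand-label separate crowded and uncrowded scenes, and keep them out of training.
5. Score a prediction as correct if it has the right animal and landmark and falls within a distance your posture analysis can tolerate. Calculate target match (correct points ÷ all hand-labeled points) and prediction match (correct points ÷ predicted points). Make decisions by target match, because prediction match ignores missing points.
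6. Add about 200 training frames per round until held-out target match levels off.
7. Count misplaced points, wrong body parts and wrong identities separately, since this setup can increase the first two. Flag sudden jumps and implausible body lengths.
8. Delete any interval in which an animal was lifted out, as it will still receive coordinates.

Expect the benefit at the dish, with little change when the animals are apart. The evidence is limited, comes mainly from mice in DeepLabCut 2.2.3, and doesn't cover newer crowd-specific models. To check it for guinea pigs, train both modes on the same annotations and compare target match on your crowded scenes.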